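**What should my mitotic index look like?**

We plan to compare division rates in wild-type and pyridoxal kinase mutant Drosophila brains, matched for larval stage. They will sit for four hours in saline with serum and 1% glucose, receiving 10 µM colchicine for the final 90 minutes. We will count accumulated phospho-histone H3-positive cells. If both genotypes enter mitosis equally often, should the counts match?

**Best answer**

Developmental differences are the obvious concern, but your staging covers those. Look instead at the assumption that your trap holds equally well in both groups. Accumulation measures arrival only if nothing leaves, and the condition under study can itself make a block leaky.

Your mutants in glucose have such a leak, so their count may come out low and be mistaken for slower proliferation. About 40% of their mitotic cells keep spindles through this treatment, and some reach anaphase, while wild-type spindles disappear. Stabilized microtubules are probably responsible, although that is unproven.

Put 1.7 mM tyrosine in every dish from the start. It roughly halves the resistance without detectably changing chromosome breakage, unlike pyridoxal phosphate, which also rescues the breakage. Since some spindles will remain, stain for tubulin, record anaphases, and confirm any apparent difference in division rate by timing mitotic entry in live brains without colchicine.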